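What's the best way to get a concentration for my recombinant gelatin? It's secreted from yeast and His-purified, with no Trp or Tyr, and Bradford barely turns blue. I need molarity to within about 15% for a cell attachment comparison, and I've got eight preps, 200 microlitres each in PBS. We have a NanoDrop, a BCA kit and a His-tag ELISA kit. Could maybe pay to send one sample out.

Send one prep for quantitative amino acid analysis, then use that same prep as the standard in a BCA assay of the other seven. Gelatin responds quite differently from BSA, but a matched standard cancels that bias and should get you within 15%, provided the preps have similar sequences.

Choose your cleanest prep and ask the facility how much it needs, usually tens of micrograms, mentioning the PBS. Use the microplate BCA with 10 microlitres per well, two dilutions in duplicate, and 30 minutes at 37 °C, or 60 °C if the colour is weak. Calculate molarity from the sequence mass, since gelatin runs anomalously on gels. Warm the samples to 37 °C and mix before pipetting, and check their purity on a gel, because fragments and host proteins count too.

If you can't send one out, or the sequences differ substantially, use absorbance at 205 nm if your NanoDrop supports it. A 1 mg/mL solution reads roughly 31 at a 1 cm path, though a coefficient calculated from the sequence is better. Dilute into range, blank with matching buffer, and make sure the imidazole is gone, as it absorbs strongly there.

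Skip A280, which needs Trp or Tyr, and the His ELISA, which depends too much on tag accessibility.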